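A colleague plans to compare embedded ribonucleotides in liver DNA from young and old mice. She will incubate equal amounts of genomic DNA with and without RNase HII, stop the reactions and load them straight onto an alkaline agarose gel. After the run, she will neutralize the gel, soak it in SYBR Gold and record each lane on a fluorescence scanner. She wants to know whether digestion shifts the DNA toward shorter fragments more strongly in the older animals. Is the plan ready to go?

These lane profiles arise because RNase HII nicks DNA at embedded ribonucleotides and the alkaline gel separates the strands. More ribonucleotides mean shorter fragments, which the stain reveals after the run.

A similar assay does need care before loading. When a polymerase labels the nicks with near-infrared dUTP, the dye stock can bring along fluorescent impurities that run at or near genomic DNA. In limited experience on 1% agarose-TBE, CF680R-dUTP does this consistently, and some Atto680-dUTP batches do too. That assay calls for a no-polymerase check of each batch, with a spin-column cleanup for CF680R or wherever the background matters.

Her reactions, however, contain no fluorescent nucleotide. The signal comes from staining the finished gel, so there are no dye-dUTP impurities to remove and no polymerase to omit. A column would only add handling and lose DNA.

She should load directly as planned and compare each digested lane with its undigested partner, which shows the fragmentation present without the enzyme. She can then compare those shifts between ages in the usual way.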